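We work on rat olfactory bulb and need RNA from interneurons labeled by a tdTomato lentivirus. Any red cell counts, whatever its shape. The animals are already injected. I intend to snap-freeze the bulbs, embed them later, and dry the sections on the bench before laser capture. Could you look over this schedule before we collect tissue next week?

Keep your animals, but change the handling. Soluble tdTomato apparently escapes through membranes damaged by freezing and thawing, so bench drying can erase your label. Snap-freezing before embedding also costs considerable signal. Try the following on one bulb first.

1. Embed the tissue fresh, and then freeze it.
2. Warm each section barely enough to attach it to a precooled slide, and keep it frozen.
3. Move it rapidly through 70%, 95% and 100% ethanol and xylene.
4. Look for distinct red somata on the capture microscope.

This can work in mouse brain, but retention varies between labs, and rat tissue needs its own check. If the somata are clear, capture promptly, lyse within about an hour, and compare tdTomato mRNA with that of unlabeled neighbors.

Switch to a nuclear or transmembrane reporter only if the pilot fails. Should you ever need to select by dendrites, use a direct multipass fusion such as ChR2-YFP, which keeps cell outlines through air-drying, ethanol and xylene.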